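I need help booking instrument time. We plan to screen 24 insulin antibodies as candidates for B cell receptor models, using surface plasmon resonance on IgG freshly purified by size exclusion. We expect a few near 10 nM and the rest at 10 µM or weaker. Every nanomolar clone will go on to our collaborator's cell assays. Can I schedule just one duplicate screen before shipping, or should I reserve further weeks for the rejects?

Aggregates are the usual worry in such a screen, but fresh size exclusion deals with them. You are also judging soluble molecules for a job in a membrane, which can mislead when a decision hangs on a small gap. Insulin antibodies a few times apart in affinity can, for reasons unknown, finish in the opposite order as receptors.

Your decision, however, hangs on a gap of about a thousandfold. Separating nanomolar from micromolar binders is the coarse sorting for which this instrument is suitable. All the close contenders travel on together, so none is eliminated by a small difference.

Book the single duplicate screen, with your normal reference surface and buffer blanks. Set aside the micromolar clones and ship the nanomolar group, without reserving extra weeks.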